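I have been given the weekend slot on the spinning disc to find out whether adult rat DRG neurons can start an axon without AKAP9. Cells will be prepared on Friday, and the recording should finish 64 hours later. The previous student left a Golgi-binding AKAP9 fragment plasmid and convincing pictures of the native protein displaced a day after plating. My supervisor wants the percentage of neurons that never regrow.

A dying neuron and a specifically blocked neuron both stay axonless. Whatever I introduce must therefore leave cells healthy until the last frame, and the inherited fragment reduces viability too much for that. Good displacement on day one tells me nothing about Sunday. Discarding the dead would not rescue it either, since I might be left with weak expressers.

I will use CRISPR knockout. Waiting for protein turnover sounds slow, but delivery before plating is early enough to block initiation in these neurons. On Friday I will nucleofect about a million cells per reaction with membrane GFP and BFP-marked Cas9 against AKAP9, using 1 µg of each, and change the medium two hours later. Controls get a non-targeting guide.

The evidence for depletion is thin, so I will stain my own parallel dishes for AKAP9 and GM130 at 48 hours. I will image every 15 minutes from hour 24, score blind, and report failure per rat among viable BFP-positive neurons that began without axons. Deaths get their own column, compared with controls.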